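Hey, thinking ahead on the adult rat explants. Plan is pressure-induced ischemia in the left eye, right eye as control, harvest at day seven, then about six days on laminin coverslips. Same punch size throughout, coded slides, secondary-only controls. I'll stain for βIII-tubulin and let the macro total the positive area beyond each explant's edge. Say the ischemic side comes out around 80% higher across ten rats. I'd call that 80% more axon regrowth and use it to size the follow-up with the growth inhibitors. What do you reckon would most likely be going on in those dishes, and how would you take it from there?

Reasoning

An increase is biologically possible, since prior injury can prime adult retinal ganglion cells to grow, and reactive glia can support them. But pressure ischemia also kills many ganglion cells by day seven, so 80% more axon from fewer neurons would need a large response in the survivors. That makes me look at what the macro counts.

Matching punches deals with starting size, coding limits observer bias, and secondary-only controls catch background from the secondary antibody. None of them shows that a βIII-tubulin-positive pixel belongs to an axon. The marker works well for ganglion cells in intact retina, but its specificity is less dependable after injury and culture. Non-neuronal cells, including pigment epithelium and probably reactive Müller glia, can express it as they change state and migrate.

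Your ischemic retinas will have had a week to become gliotic, followed by six days on a substrate that encourages migration. I would expect more cells to crawl out on that side, and a few flattened cells can cover as much area as a long stretch of thin axon. That error would track the treatment, so ten rats would simply make it look convincing. Differences in axon bundling could alter area too, but I see less reason for those to favour one side.

My best guess is that much of the excess would be migrating cells and their processes, with true regrowth possibly higher, unchanged or lower. I am only moderately sure of that explanation, but quite sure area alone cannot establish 80% more regrowth.

I would co-stain with a nuclear dye and vimentin, then count thin, βIII-positive, vimentin-negative fibres that trace back to the explant and cross a fixed distance from its edge. Size the inhibitor study on the paired difference and variance in those counts per rat.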